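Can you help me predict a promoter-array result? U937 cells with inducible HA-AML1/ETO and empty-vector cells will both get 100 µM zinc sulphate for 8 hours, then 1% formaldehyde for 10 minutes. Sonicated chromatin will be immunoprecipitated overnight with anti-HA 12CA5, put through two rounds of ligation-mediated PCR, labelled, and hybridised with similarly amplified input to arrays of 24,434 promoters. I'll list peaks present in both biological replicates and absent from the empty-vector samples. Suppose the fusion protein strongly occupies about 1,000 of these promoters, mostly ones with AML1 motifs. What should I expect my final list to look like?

A misleading list with satisfactory controls would require an error that recurs in both fusion-protein replicates but is missing from the empty-vector samples. Antibody cross-reactivity is an obvious candidate, since 12CA5 can recognise cellular proteins. However, the empty-vector cells receive the same antibody, zinc and processing, so those peaks should appear there too and be removed. Sequence-dependent amplification and hybridisation artefacts are likewise shared with the input or control, while random PCR jackpots seldom recur in independent replicates.

A step that those controls cannot fully test is incidental cross-linking of the abundant tagged protein to open, active promoters. Empty-vector cells have no tagged protein with which to reproduce it. This could add some weak peaks, but to dominate the list it would have to lift many hundreds of promoters over the threshold in both replicates. Against about 1,000 strongly occupied targets, with a conventional ten-minute fixation, it is more likely to contribute a minority near the cutoff.

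The controls also cannot reveal true sites that have been lost. Two rounds of ligation-mediated PCR can underrepresent GC-rich fragments and distort enrichment, and requiring both replicates discards borderline peaks. Strong occupancy should survive this in most cases, although peak height will be only a rough guide to occupancy.

The final list should therefore consist mainly of genuinely bound promoters and recover most of the strong targets. A rough expectation is several hundred to around 1,000 entries, or up to about 4% of the array, with the exact number depending on the threshold and any additional weaker binding. AML1 motifs should be clearly enriched relative to unbound promoters. Some entries will lack the motif, as expected from the supposed occupancy and from recruitment through partner proteins, so its absence alone does not mark a false positive.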